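How can a strong effect leave so little trace? Cell biologists testing whether rest protects against stress often label cells as resting or dividing beforehand. Stress then sends many dividing cells into rest, where they survive better. They lift their original group's average, and the protection seems slight.

Worm researchers gauge neuropeptide release by its accumulation in scavenger cells. Stimulated neurons can lose their fluorescent peptide while the scavengers get no brighter, probably because other neurons keep supplying them and the cargo is degraded. Both readouts blend contributions that behave differently.

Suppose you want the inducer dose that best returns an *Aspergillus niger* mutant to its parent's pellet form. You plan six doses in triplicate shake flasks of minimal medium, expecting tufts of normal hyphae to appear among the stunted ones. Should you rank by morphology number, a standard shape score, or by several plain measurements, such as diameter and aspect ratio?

The score is another blend, and a blend conceals change when its ingredients disagree. It depends roughly on solidity, which falls as outlines become ragged, divided by aspect ratio, which falls as pellets become rounder. Rounding is the signal, like the stimulated neurons' output. Tufts push the score the other way, as the newly resting cells do to the survival gap. An effective dose could look useless.

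Choose the separate measurements, because patchy regrowth can lower solidity enough to hold the score level during real recovery. Rank doses by their distance from the equally dosed parent in diameter, aspect ratio and percentage of fungal area in pellets, treating flasks as replicates. Before penalising a dose for low solidity, check under the microscope whether those rough edges are healthy growth.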